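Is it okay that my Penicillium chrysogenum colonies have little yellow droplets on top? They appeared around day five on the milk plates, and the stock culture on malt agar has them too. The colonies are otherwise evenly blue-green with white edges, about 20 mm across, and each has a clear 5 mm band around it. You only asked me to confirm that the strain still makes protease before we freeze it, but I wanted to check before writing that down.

Yes, that's normal. Penicillium chrysogenum commonly produces yellow droplets, called exudate, as its colonies mature, and blue-green growth with a white edge is just how it should look.

The clear band shows that the strain is digesting the milk casein, so you can record it as protease positive. You could write, "Protease positive on milk agar, with 5 mm clearing beyond the edge of colonies about 20 mm across. Yellow exudate from about day five, also present on malt agar." Add the incubation temperature and the day you measured them.

Take a quick photo against a dark background for comparison when the strain is revived, then go ahead and freeze it from the malt agar stock as planned.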